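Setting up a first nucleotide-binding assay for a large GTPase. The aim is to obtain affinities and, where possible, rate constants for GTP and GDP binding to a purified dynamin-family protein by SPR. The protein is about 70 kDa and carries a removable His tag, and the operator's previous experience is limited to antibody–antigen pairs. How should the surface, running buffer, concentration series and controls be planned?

Capture 3000 to 5000 RU of biotinylated protein on streptavidin, since His capture can drift. Expect only 20 to 35 RU at most, far below typical antibody signals.

Use 20 mM HEPES pH 7.5, 150 mM KCl, 2 mM MgCl2, 0.5 mM TCEP and 0.005% Tween 20, without EDTA. Inject threefold dilutions from about 0.1 to 300 µM at 50 µL/min and 25°C, allowing 30 seconds on and 120 seconds off. Skip regeneration, and prepare neutralised nucleotide stocks with equimolar magnesium.

Subtract a biotin-blocked reference and buffer blanks, repeat one GDP concentration to track activity, and include ATP or a binding-deficient mutant.

Start with GDP, then compare GTP with GMPPNP or GTPγS, because hydrolysis makes its KD apparent. Assembly stimulates hydrolysis, so crowding might inflate that KD. If signal allows, check whether a sparser surface lowers it while the analogue's stays constant. Expect to fit steady-state affinities. If rates are too fast, use stopped-flow with mant-nucleotides.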